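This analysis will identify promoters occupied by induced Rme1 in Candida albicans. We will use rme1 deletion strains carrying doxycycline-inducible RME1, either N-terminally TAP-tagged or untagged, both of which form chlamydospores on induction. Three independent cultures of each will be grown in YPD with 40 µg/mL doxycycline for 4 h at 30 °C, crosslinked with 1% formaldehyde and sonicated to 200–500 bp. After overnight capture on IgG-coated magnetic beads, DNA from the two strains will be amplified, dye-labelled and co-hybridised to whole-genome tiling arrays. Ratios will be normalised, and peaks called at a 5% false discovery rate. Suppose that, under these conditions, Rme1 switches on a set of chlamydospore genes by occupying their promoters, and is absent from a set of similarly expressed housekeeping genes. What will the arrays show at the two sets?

Let's imagine that we got the wrong map despite good-looking controls, and work backwards. One culprit could be the tag, since an untagged reference cannot tell us whether tagged Rme1 binds normally. But these strains lack native RME1, and the tagged version still drives chlamydospore formation. To erase our peaks, the tag would have to keep Rme1 off the very promoters through which it produces that phenotype. Subtle changes in affinity are possible, but wholesale failure is unlikely.

The other culprit could be active, open chromatin, which tends to come down nonspecifically and could make any busy gene look bound. Here both strains receive doxycycline, express Rme1 and run the same programme, so background from shearing, bead binding and amplification should be similar in the two channels and largely cancel. What the reference cannot cancel is incidental crosslinking of the tagged protein itself to heavily transcribed regions. That could leave weak signal at a few exceptionally active genes, but it tends to spread across gene bodies and is unlikely to rival focused promoter binding. The similarly expressed housekeeping genes would also reveal it.

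We therefore expect clear peaks of tagged-over-untagged enrichment at the chlamydospore promoters, centred near the binding sites with a resolution of a few hundred base pairs. The housekeeping promoters should stay near a log ratio of zero, with at most an occasional weak call. The design should distinguish the two sets as it stands.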